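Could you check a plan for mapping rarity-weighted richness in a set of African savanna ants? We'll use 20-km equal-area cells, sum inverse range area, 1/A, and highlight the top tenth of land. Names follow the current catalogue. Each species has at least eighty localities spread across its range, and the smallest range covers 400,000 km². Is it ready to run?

With an inverse weight, I look first at the smallest denominators. If they are small for a reason unrelated to the property of interest, that reason can end up choosing the winners. In many insect datasets, they belong to species drawn as little buffers around one or two records. Those species get enormous weights, and the places where they were collected become false hotspots. That is when I'd add a constant of many buffer areas, initially 60,000 km², and adjust it until the specks faded.

Your set contains no such species. Every range rests on dozens of localities, and even the smallest spreads its weight over about a thousand cells, so no lone record can raise a buffer-sized spike. Go ahead with 1/A as written.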